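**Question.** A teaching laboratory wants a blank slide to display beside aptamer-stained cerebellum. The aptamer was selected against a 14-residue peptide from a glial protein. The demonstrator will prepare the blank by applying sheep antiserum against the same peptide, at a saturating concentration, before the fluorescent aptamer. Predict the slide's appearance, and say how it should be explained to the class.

**Model answer.** Too little antiserum is not a concern, since the dose is saturating. However, the blank relies on one reagent occupying the site used by another of independent origin. Saturation fills only the sites that a blocker recognises, and leaves any others open.

Here the sheep's response may centre on seven or eight residues, while the aptamer, chosen without an immune system, may use the remainder. The slide could therefore be dark or fully stained, and students might wrongly take staining as proof that the aptamer binds another molecule.

They should be told that even a polyclonal antiserum can leave part of a short peptide free. If staining persists, the demonstrator should capture the antibodies on protein G beads, load half with 3 µM peptide, wash, and compare aptamer recovery by real-time PCR. Greater recovery with peptide supports simultaneous binding. The tissue signal is then tested by pre-incubating 250 nM aptamer with 12.5 µM recombinant protein and staining with the mixture. If this fades while an unrelated aptamer's staining survives the same treatment, it provides the blank.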